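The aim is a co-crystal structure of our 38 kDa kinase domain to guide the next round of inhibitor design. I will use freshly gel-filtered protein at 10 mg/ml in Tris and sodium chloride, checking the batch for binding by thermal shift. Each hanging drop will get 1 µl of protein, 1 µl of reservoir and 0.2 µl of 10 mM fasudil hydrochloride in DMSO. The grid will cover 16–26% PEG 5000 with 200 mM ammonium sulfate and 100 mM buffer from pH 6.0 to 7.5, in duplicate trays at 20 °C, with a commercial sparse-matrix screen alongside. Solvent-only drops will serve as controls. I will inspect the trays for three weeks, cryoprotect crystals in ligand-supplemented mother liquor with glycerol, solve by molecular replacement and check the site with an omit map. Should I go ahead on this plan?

Each drop will hold about 0.26 nmol of kinase and 2 nmol of fasudil, a nearly eightfold excess at roughly 0.9 mM ligand. That should fill the site even if affinity is only in the tens of micromolar, and the thermal shift will indicate whether this batch binds. The hydrochloride is water soluble, so I doubt that ligand will precipitate or give misleading crystals of its own.

The starting DMSO concentration is about 9%, which could unsettle the protein or limit how quickly the drops concentrate. My solvent-only drops carry the same amount, so I won't credit fasudil with a solvent effect, and the PEG range and sparse-matrix screen give me reasonable room for a shifted crystallization window. Getting no crystals remains a real possibility, but nothing here points to better starting conditions. Any salt crystals would give themselves away in the first diffraction images.

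The costlier mistake would be to design inhibitors around density that belongs to something else. Sulfate can occupy phosphate positions and resemble a sulfonyl group, while glycerol or DMSO can sit in an empty ATP pocket. At a resolution useful for design, however, none should reproduce a flat isoquinoline at the hinge joined through a sulfonyl to a seven-membered ring. Nucleotide carried through purification is unlikely to survive both gel filtration and competition from excess inhibitor. Bias from the search model is addressed by the omit map, and keeping fasudil in the cryoprotectant guards against washing it out. The homopiperazine may be less well ordered than the isoquinoline, but I would see that in the map.

I will go ahead with the plan as written.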